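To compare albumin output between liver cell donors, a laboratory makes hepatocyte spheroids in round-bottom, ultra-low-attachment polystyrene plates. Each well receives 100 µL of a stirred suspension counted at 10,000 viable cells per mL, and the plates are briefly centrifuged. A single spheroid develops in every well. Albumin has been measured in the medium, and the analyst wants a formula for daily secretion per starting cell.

Begin with conservation of cells. A volume V at concentration c delivers cV cells on average. If L of them are held up on the way down, the number gathered at the bottom is cV − L.

The term L matters in agarose microwells cast on a solid mold. Releasing the mold can leave flaws that catch cells and retain them for days, however non-adhesive the gel is. In those wells, cV is just an upper limit until the walls are shown to be clear.

Here the cells were spun down in smooth plastic wells. There is no gel to have been damaged, so this source of L is absent and the conventional estimate applies:

Starting number = cV = 10,000 cells/mL × 0.100 mL = 1,000 cells.

If albumin accumulates to concentration A in a medium volume M during t days after a complete medium change, the amount secreted per day is AM/t. Daily secretion per starting cell is therefore AM/(1,000 × t). Calculate this for each well, summarize by donor, and state that values are normalized to viable cells seeded.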